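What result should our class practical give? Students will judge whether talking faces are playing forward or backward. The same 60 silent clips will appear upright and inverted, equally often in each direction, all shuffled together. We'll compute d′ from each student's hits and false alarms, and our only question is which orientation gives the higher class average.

Many would worry that one orientation gets easier footage, but yours share the same clips.

More interesting is that you mix a conspicuous kind of oddness into a judgement of another kind. Observers probably confuse the two somewhat, and may be slowed by switching. With faces, interleaving can make upright clips draw more "forward" answers and delay responses to inverted ones, which is why studies of criterion or speed should block orientation.

To mislead you, though, it would have to change the comparison you are making. You ask only which d′ is higher. That measure separates sensitivity from response preference, and the upright advantage appears with either trial arrangement, even if mixing lowers overall performance a little. Keep your shuffled list, and expect upright faces to come out ahead.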